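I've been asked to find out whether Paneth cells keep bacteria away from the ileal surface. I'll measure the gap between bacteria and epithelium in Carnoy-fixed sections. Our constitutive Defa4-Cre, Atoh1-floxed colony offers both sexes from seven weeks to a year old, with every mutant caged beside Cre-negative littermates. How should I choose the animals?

Cage differences in microbiota are the obvious worry, but cohoused littermates take care of that.

What bothers me more is letting one marker define what gets removed across so many stages of life. A marker is only known to be exclusive where someone has looked. The surface profile that isolates glial progenitors from spinal cord yields mostly neurons in embryonic rat dorsal forebrain. If my deletion likewise affects extra cells in older mice, I could credit Paneth cells with a barrier that really depends on goblet cell mucus.

And this cross doesn't stay Paneth-specific. By about six months I should expect broad secretory cell loss in the small intestine, though the colon is spared. That rests on limited observations in TNF-overexpressing mice, and the onset is unknown, so I can't assume that intermediate ages are safe.

I'll take mice of 7–10 weeks and validate them at that age, counting lysozyme, MUC2 and chromogranin A cells per crypt-villus unit against littermates. I'll start measuring gaps once I know that Paneth cells are missing and the other two lineages are intact.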